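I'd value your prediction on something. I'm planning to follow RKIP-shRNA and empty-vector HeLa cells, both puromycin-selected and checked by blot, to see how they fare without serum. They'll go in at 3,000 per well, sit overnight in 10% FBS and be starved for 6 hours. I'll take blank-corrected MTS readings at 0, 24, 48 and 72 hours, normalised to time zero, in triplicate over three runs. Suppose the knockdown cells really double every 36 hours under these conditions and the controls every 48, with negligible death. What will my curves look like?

If these curves misled you despite good blots and clean blanks, the likeliest culprit would be the step from formazan to cell number. MTS reports reducing activity, and RKIP loss can alter ERK signalling and plausibly metabolism. However, normalising each line to its own time zero cancels any constant difference in activity per cell, along with differences in seeding. Only a difference that changes during the experiment survives.

That could happen if the lines adapt differently to serum withdrawal, since six hours may not be long enough for metabolism to settle. But your doubling times give the knockdown about 41% more expansion by 72 hours. To erase that, its signal per cell would have to fall by about 30% relative to the controls after time zero. Some drift is plausible, but nothing here points to one that large and that selective. A decline shared by both lines would lower both curves while preserving their ratio.

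The other thing a blank can't reveal is flattening at high density. Assuming 96-well plates, you might have roughly 4,000 to 6,000 cells at time zero and 16,000 to 24,000 in the fastest wells at the end. That is generally below full confluence and workable for MTS with a short, fixed incubation, so I would expect slight compression of the last point at most.

You should therefore see two rising, gently upward-bending curves that separate steadily. At 0, 24, 48 and 72 hours, the knockdown should read about 1, 1.59, 2.52 and 4.00, and the controls about 1, 1.41, 2.00 and 2.83. On a log scale they will be approximately straight, with the knockdown slope a third steeper. The gap will be only about 12% at 24 hours, which may be hard to resolve, but should widen to 26% at 48 hours and a clear 41% at 72.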